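Preparing a specimen does not necessarily stop its chemistry. Concentrated oxygen-carrying haemoglobin, dialysed overnight before a binding assay, can lose its ability to bind a known partner even in the cold. Reactive oxygen of its own making is probably responsible, and including a reducing agent prevents the loss. More generally, an unavoidable wait may call for a protective ingredient.

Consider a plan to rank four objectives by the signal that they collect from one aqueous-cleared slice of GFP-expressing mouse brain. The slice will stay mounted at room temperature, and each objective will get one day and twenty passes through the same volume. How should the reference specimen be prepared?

The ranking assumes that a reused standard stays constant, whereas an unprotected one drifts as time passes. As damaged haemoglobin makes a good partner look inactive, faded and bleached GFP will make Thursday's objective look worse than Monday's.

The remedy does not carry over, since ordinary antioxidants reportedly fail to match the additive used for GFP, whose mechanism is unknown. Include 1% (w/w) EDTP (Quadrol) in the matching solution, 2% agarose and bath. Let the initial brightening finish before measuring, which takes 30–60 minutes in a 200 µm slice. EDTP only slows the decline, so minimise exposure and repeat the first objective last to estimate the remaining drift.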